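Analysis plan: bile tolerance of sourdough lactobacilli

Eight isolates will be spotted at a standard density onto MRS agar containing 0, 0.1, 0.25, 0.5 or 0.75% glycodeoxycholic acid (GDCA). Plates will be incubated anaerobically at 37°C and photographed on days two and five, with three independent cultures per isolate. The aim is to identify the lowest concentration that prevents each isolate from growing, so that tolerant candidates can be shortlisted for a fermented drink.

A result based on the day-two photographs could label slow growers as fully inhibited, so the endpoint will be visible growth on day five.

The concentration range needs no adjustment. GDCA causes a handling problem in liquid Gifu anaerobic medium, where cultures containing 0.1% can gradually harden and defeat repeated OD600 sampling. On limited evidence, such assays start from 0.05% instead. Here the bacteria grow on agar and are scored where they sit, so nothing has to remain pipettable. All planned concentrations will enter the standard analysis.

1. A replicate will be accepted only if it grows on the GDCA-free plate.
2. Each spot will be scored as growth or no growth. White precipitate will be noted separately, since it can reflect bile salt hydrolysis.
3. The minimum inhibitory concentration will be the lowest tested level without growth. Growth throughout will be recorded as above 0.75%, and inhibition throughout as 0.1% or below.
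4. Isolates will be shortlisted by their median value, with all three replicates shown.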